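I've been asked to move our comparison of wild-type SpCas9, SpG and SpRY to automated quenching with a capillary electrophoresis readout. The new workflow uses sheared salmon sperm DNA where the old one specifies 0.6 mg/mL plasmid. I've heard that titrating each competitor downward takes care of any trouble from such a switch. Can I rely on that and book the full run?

At the unchanged dose, I should expect no product peaks from SpG or SpRY, though both cut slowly in plasmid. Wild-type may stop near a fifth cleaved, with little further change in its fast rate. Titration is the right place to begin, but it isn't certain to yield a dose that suits all three. I'll test each DNA separately at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL over two hours, recording rates and plateaus as fractions of total target. I'll book the full run once one dose gives quantifiable product from every enzyme.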